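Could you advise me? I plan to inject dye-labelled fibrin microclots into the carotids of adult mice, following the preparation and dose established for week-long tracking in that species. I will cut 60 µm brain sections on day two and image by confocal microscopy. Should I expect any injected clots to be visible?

Confusion with the animal's own fibrin need not trouble you, since yours carries a dye.

You are, though, waiting before counting something that can dwindle, and delay can empty a sample. Stem cell screens lose their strongest hits this way, as differentiating cells die or are outgrown. Likewise, small fibrin clots can vanish from rat brain within a day, and need sampling within hours.

For your search to fail that way, removal must be essentially complete before you look. You are using mice, with a preparation known to persist in them. About half the clots dissolve within three hours, but some remain for around eight days. Expect to see a surviving subset, keep your day-two collection, and image as planned.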